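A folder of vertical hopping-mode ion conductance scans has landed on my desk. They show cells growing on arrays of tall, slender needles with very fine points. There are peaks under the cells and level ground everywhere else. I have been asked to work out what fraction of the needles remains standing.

These images record height only where current falls to the setpoint. Near-vertical walls scarcely impede current, so the pipette can miss a sharp needle entirely and stop near the substrate. Membrane probably makes covered needles wide enough to register. Counting peaks could therefore badly undercount survivors.

I will rescan with the pipette and hopping axis tilted toward the walls' normal, about 35° above the substrate, using hops exceeding needle height divided by sin 35°. The evidence is slim, so I will first check detection and damage on a known array.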